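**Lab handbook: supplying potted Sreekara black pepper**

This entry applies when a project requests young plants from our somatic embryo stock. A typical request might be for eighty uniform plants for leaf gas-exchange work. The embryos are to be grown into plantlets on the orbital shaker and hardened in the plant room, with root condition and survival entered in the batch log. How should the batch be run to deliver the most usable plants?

The most important choice is to use glucose for conversion. With the conventional 3% sucrose, these embryos form weak taproots, and about half the plantlets die during hardening even when given a charcoal rooting passage. With 3% glucose, they form thick, branching taproots and nearly all survive.

1. **Multiply the stock on hormone-free Schenk and Hildebrandt (SH) medium with 1% sucrose, in darkness at 25°C.** Sucrose belongs here because 3% glucose supports very little multiplication.

2. **Prepare hormone-free liquid SH with 3% glucose (30 g/L).** Set the pH to 5.8 and autoclave for 15 minutes at 121°C. Besides improving roots, glucose converts more embryos and gives greener, less glassy plantlets. Do not substitute by molarity, since equivalent fructose gives thin roots and sorbitol gives unhealthy, poorly rooted plantlets.

3. **Place about 50 mg of embryogenic mass in 50 mL of medium per 250 mL flask.** Select material at the torpedo stage or later, as it is ready to convert.

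4. **Shake for 30 days with 16 hours of light daily.** Change the medium on day 15 to replenish sugar and nutrients.

5. **Sort the plantlets and log their root condition.** Transfer only the poorly rooted ones to solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal before potting. This is a workable way to handle them, although whether it improves their survival is unsettled.

6. **Pot all the others immediately in 1:1 sand and potting soil, using 4 × 4 cm pots.** They establish well without a separate rooting passage.

7. **Harden under moistened clear bags for 15 days.** The bags limit water loss while the leaves adjust. Hold the room at 25 ± 2°C and 70% humidity, with 16-hour days at 400 μmol/m²/s. Then remove the bags, log the survivors and release the plants to the project.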